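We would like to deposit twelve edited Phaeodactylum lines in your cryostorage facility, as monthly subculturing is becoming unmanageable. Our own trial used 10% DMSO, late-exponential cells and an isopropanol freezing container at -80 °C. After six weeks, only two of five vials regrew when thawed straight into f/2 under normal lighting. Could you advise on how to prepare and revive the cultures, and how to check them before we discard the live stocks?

Please keep all twelve live stocks until each line has been recovered from storage and verified. Phaeodactylum generally freezes well, and your losses most likely came from thawing into full light with DMSO still present, compounded by storage at -80 °C, where viability declines. I would proceed as follows.

1. Grow healthy, contamination-checked cultures to mid or late exponential phase without selection drugs. Keep any supplements the mutants need, such as uracil or ammonium, in all media.
2. Concentrate to about 2 × 10^7 cells/mL and mix with an equal volume of medium containing 20% DMSO, giving 10% final. Dispense 1 mL per cryovial and equilibrate for 10 to 15 minutes in dim light. Aim for ten vials per line.
3. Cool at about 1 °C per minute to -80 °C, for which your container is fine. After four hours or overnight, transfer to liquid nitrogen vapour. Please arrange the handover with us beforehand so the vials do not warm in transit.
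4. Thaw in a 30 to 35 °C water bath just until the ice disappears, then gradually dilute tenfold with medium. Spin at about 1,000 g for five minutes and resuspend in 10 mL of fresh medium.
5. Keep at 18 to 20 °C in darkness for 24 hours, then in dim light (10 to 20 µmol photons/m²/s) for several days before returning to normal lighting. Allow four weeks before declaring failure.
6. After at least a month in storage, revive three vials per line. All three should regrow, be free of contaminants and show the expected phenotype and sequence at the edited locus. Plating dilutions before and after freezing will give you percentage survival.

Try wild type and two edited lines first. If recovery is still poor, compare 5% and 10% DMSO, and try half-salinity medium. Meanwhile, agar slopes in dim light at about 15 °C should stretch transfers to every two or three months. Once banked, split the vials between two storage locations.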